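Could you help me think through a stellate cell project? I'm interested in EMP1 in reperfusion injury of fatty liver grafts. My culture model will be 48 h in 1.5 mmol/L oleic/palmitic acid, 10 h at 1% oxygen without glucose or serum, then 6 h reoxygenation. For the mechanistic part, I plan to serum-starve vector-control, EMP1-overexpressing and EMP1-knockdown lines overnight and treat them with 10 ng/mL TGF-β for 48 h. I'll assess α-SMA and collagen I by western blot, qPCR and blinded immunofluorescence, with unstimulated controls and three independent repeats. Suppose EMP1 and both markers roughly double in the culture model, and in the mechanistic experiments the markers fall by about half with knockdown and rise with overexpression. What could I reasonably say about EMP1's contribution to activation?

If your conclusion later proved wrong despite clean controls, the likeliest weak step would be the switch of stimulus. TGF-β at 10 ng/mL could engage EMP1 differently from fat loading and reoxygenation, and unstimulated controls wouldn't reveal that. However, TGF-β is a central driver of stellate activation in injured liver, and your injury model independently shows EMP1 rising with both markers. Different expression levels could alter the effect size, but to overturn the interpretation, the injury response would have to largely bypass EMP1. That is possible, though nothing here points to it.

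An off-target knockdown effect could also escape a vector control. With overexpression moving the same markers the opposite way, you would need two separate artefacts, which is unlikely.

You could reasonably say that EMP1 is upregulated alongside activation in your fatty hypoxia-reoxygenation model and promotes TGF-β-induced stellate cell activation in vitro, with knockdown roughly halving α-SMA and collagen I. That supports a contribution, although it doesn't mean EMP1 accounts for half of activation. To claim that it mediates the reoxygenation response itself, put the knockdown line through that model. A role in graft injury would need in vivo evidence.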